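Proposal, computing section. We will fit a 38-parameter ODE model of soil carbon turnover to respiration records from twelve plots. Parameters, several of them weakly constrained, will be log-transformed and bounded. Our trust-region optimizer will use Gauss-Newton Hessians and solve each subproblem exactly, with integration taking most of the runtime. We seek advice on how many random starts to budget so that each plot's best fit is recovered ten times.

Review. The budget depends on the yield of each start, and here every step is the very best move according to an approximation. A thorough search of an approximate surface tends to find places where the approximation is too hopeful, along with places that are truly good.

Your approximate surface is the Gauss-Newton quadratic. If its steps deliver only part of the promised decrease, the trust radius can stay unchanged while the run crawls. You would then request too much computing time, or fall short of ten recoveries and blame the soil data.

In biochemical ODE fitting, exact steps can give fewer successes per gradient evaluation than steps confined to the plane of the gradient and Newton direction, probably through greater exposure to Hessian error. Results differ between labs, and for soil models this is only a suspicion.

Please add a pilot on two plots, running both solvers from identical starts. For each plot, count runs ending within two negative log-likelihood units of the best pooled fit, and divide by each solver's total gradient evaluations. Report the counts too, since early termination can flatter the ratio. Adopt the plane unless the exact solver clearly wins, then budget ten divided by its success fraction as the starts per plot, with a margin for chance.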